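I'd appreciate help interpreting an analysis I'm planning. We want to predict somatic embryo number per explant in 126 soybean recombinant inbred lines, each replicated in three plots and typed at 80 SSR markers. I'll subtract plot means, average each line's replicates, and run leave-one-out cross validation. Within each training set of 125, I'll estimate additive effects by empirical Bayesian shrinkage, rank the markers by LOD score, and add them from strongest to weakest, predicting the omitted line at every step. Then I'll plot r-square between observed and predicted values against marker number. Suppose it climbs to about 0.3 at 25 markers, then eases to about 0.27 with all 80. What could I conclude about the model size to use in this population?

Empirical Bayesian shrinkage pulls poorly supported effects towards zero, so strong markers supply most of the prediction and weak ones add a little noise. Because you estimate and rank within each training set, the omitted line has no say in which markers predict it.

Could simply adding markers, in any order, produce your curve? Random ordering should, on average, climb gradually towards the same 0.27, since the full model is identical whatever the order. Reaching that level with under a third of the markers is what you'd expect from a useful ranking, and either way, the accuracy at 25 is measured on held-out lines.

You could conclude that roughly 25 top-ranked markers are enough in this population, predicting about 30% of the variance in line means, and that the remainder add no detectable benefit. With 126 lines, a difference of 0.03 is small, and the peak is slightly flattered by being picked from the curve. Treat 25 as a sensible size on a broad plateau, with all 80 performing nearly as well.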